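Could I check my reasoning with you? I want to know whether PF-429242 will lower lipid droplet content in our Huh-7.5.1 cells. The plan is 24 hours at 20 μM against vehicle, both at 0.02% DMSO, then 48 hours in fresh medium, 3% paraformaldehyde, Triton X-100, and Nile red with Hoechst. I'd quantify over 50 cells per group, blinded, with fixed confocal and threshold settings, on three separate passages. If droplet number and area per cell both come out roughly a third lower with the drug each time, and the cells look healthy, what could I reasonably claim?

The obvious reading is that the drug lowers droplet content, which fits, since blocking site-1 protease curbs SREBP-driven lipid synthesis. What could undo that? Triton can extract lipid and distort droplets, but both groups get the same processing, so it should mainly affect absolute values. It would have to strip treated cells preferentially on all three passages to create your difference, which seems unlikely. So the reading holds. Using passages as your replicates, you could claim that 24 hours of 20 μM PF-429242 leaves Huh-7.5.1 cells with roughly a third lower droplet number and area per cell than vehicle, measured 48 hours after drug removal.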